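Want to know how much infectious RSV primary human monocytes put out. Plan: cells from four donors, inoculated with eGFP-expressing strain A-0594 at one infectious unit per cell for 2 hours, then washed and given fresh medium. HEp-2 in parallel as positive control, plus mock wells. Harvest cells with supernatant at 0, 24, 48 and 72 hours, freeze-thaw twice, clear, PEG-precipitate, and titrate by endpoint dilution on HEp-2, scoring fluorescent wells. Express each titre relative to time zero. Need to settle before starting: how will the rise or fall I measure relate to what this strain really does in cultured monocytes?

The rise or fall should be a fair reflection of what this strain does in cultured monocytes. A clear rise above time zero means net production of infectious virus. A flat or falling titre, alongside strong growth in HEp-2, means little or no net production.

Could the eGFP gene change that verdict? It would have to handicap the virus enough to turn a productive infection into an unproductive one. The insert adds roughly 5% to a 15 kb genome and leaves the viral genes in place, and RSV generally tolerates an extra transcription unit well in culture. Any cost should be a slight delay or a modestly lower peak, whereas productive growth versus decay differs by orders of magnitude over 72 hours. The HEp-2 arm would also expose a seriously impaired stock. There is no need to add an untagged comparison for this question.

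The time-zero harvest measures inoculum remaining after the wash, so it is the right baseline. Collecting cells with supernatant captures the large cell-associated fraction of RSV. Freeze-thawing and PEG precipitation lose some infectivity, but every time point gets the same treatment, so those losses largely cancel in the ratio. Fluorescent wells in the titration demonstrate transmissible virus, and the mocks set the background.

Go ahead as planned. Plot log fold change for each donor beside HEp-2, treating shifts of around two- to threefold as within endpoint-dilution scatter.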